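A wound gene lights up in a cotton seedling, and you might take that for its normal activity. But the bacteria used to deliver reporter genes induce it themselves. Strains that deliver better, for reasons unknown, also provoke it more.

Now take Candida yeast that cannot make the sugar trehalose. Diluting them in saline for colony counting kills some, probably by osmotic shock. Replicates can agree beautifully while all undercounting the living cells. In both examples, the procedure contributes to the result.

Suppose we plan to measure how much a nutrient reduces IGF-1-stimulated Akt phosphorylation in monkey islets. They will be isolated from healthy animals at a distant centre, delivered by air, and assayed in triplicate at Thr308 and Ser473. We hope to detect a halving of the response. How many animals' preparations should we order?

Before counting, ask what every replicate shares. Each undergoes demanding preparation, and a bias that preparation induces won't average away. Isolation and flight are our inoculation and dilution. If they flatten the control response, even a large experiment could miss the nutrient's effect.

For monkeys, we can only suspect this. We know that shipped human islets from non-diabetic donors can resist insulin and IGF-1, partly through mTOR/S6K1 feedback, possibly stress-induced. Results across labs are mixed, so begin with a pilot.

Compare vehicle, 100 ng/mL IGF-1, MSDC-0160, and the two together for 90 minutes. This drug lowers mTOR activity and can restore both sites in human islets; try 10, 20 and 50 µM. Keep it only if ligand alone is inadequate and the combination works. Then calculate your order from the size of that working response and its variation between animals.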